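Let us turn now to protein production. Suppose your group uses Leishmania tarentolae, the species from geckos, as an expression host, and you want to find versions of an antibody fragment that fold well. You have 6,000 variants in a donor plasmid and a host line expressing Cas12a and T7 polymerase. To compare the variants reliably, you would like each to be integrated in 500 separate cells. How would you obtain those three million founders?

Pair Cas12a cutting with Lonza's Basic Parasite Nucleofector kit, and load densely. Put 10⁸ cells in 100 µL of kit reagent, add 10 µg each of linearized donor and validated 18S crRNA template in 20 µL, and pulse in the supplied cuvette using X-001 on a Nucleofector 2b. In L. mexicana, expect about 1%, which would mean three cuvettes. Homemade Tb-BSF delivers around a twentieth of that, despite identical settings. Those figures come from one laboratory and may not transfer to your species, so measure one cuvette by limiting dilution and scale accordingly.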